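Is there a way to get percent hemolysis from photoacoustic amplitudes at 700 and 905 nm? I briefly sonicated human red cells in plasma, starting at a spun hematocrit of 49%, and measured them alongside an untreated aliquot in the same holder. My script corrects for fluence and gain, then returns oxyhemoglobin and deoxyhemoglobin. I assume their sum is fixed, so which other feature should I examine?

Use the sum itself. Although sonication leaves the hemoglobin in the tube, its apparent near-infrared total behaves like intact-cell hematocrit at this concentration. Rupture a fifth of the cells and expect to lose roughly a fifth of it.

Calculate percent hemolysis as 100 × (1 − treated sum/untreated sum). This can overshoot, so correct it against 0–30% mixtures of that donor's clarified lysate and intact suspension, assayed to confirm equal hemoglobin. Validation is sparse, and small losses hide in noise, so run replicates to see what you can resolve.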